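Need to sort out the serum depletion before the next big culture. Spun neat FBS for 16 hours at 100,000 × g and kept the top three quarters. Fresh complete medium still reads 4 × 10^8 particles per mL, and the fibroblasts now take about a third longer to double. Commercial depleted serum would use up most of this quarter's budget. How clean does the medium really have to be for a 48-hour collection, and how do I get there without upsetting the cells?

There's no universal cutoff, so I'll aim for a blank below about 10% of my conditioned medium's particle count after identical isolation. That 4 × 10^8 per mL includes lipoproteins and protein aggregates, so it may already be acceptable.

1. I'll dilute the FBS to 20% in medium before spinning, because neat serum is too viscous to clear well. After 18 hours at 100,000 × g and 4 °C, I'll take the top three quarters, filter at 0.22 µm and dilute to the working concentration.
2. Depletion also removes growth support, so I'll expand the cells in ordinary serum, wash twice at about 70% confluence and switch only for the collection.
3. I'll pilot 10%, 5% and 2% depleted serum for 48 hours, each with a cell-free blank, and choose the lowest that keeps normal morphology and about 95% viability. Counting plain medium and PBS will reveal any background unrelated to serum.

If the blank stays high, I'll try serum-free medium with insulin, transferrin and selenium, which fibroblasts often tolerate for two days. If they need serum, the filtrate from a 100 kDa centrifugal filter is a cheap alternative, subject to a growth check.

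For RNA work I'd favor serum-free collection, since bovine RNA survives depletion. Either way, I'll use one batch of medium throughout and freeze some as a blank.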